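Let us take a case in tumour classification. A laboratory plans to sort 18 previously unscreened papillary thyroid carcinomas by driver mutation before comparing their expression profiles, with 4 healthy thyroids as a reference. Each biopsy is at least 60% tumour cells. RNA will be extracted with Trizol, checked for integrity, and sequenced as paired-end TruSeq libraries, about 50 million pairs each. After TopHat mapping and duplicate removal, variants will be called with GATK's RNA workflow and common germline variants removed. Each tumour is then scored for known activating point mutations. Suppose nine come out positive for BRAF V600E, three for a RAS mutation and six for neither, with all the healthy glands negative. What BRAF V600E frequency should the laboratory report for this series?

A wrong frequency with intact RNA and negative healthy glands would most plausibly come from missed mutations, since neither control shows that a mutant allele was detectable in each tumour. RNA calling depends on expression, and BRAF is not an especially abundant transcript. With at least 60% tumour cells, a clonal heterozygous mutation should contribute roughly 30% or more of reads, assuming comparable expression between alleles and cell types. Fifty million pairs should give roughly tens of reads at the site, which is usually sufficient. V600E is a missense change, so nonsense-mediated decay will not remove it. A miss would require depth near ten reads or fewer, or strong dilution by normal transcripts. That could affect an occasional sample but is unlikely to reshape the series, and the reads at codon 600 in the negative tumours will show it directly.

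The germline filter is another place where a true mutation could disappear unnoticed, because V600E has a dbSNP entry. Here only common variants are removed, and the nine positive calls demonstrate that it survives the filter. False positives are also improbable, since this particular T-to-A substitution is not a product of ordinary RNA editing and is absent from the healthy glands.

The six tumours with neither mutation need not represent failures. Papillary carcinomas can be driven by RET or NTRK fusions and other alterations that point-mutation scoring does not capture, and these would not change the V600E count.

The laboratory should report BRAF V600E in 9 of 18 tumours, or 50%, as detected by RNA sequencing, with the healthy glands excluded from the denominator. That is well within the usual range for papillary thyroid carcinoma. The remaining groups are three RAS-mutant tumours (17%) and six with neither mutation detected (33%).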